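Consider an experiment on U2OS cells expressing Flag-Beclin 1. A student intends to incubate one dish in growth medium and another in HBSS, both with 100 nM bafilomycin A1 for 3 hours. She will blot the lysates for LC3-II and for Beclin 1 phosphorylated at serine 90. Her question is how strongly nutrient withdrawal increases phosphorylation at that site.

She needs four dishes: fed and starved, each with and without bafilomycin. In these cells, the planned treatment induces S90 phosphorylation even when nutrients are plentiful. Her fed dish would therefore supply a raised baseline, which can make the starvation response look too small. She should divide phospho-S90 by total Beclin 1 and compare the two untreated dishes. Within each medium, the extra LC3-II that accumulates with the drug gives the flux. Her answer about phosphorylation should come from the drug-free pair alone.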